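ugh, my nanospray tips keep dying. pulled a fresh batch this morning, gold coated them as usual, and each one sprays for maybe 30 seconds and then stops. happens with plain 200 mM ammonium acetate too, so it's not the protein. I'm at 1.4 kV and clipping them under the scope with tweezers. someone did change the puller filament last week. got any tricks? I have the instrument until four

My bet is that the new filament has changed your tip shape, leaving a long, narrow taper that clogs or dries out. Try a tip from before the change, if you have one. Otherwise, clip today's further back, spin the liquid down to clear bubbles, and add a little backing pressure. Start around 0.9 kV and creep up until it sprays.

Next suspect is the gold burning off. Put a dead tip under the scope: bare glass at the end means lowering the voltage and backing away from the cone. If the gold is intact and reclipping revives it, it was blocked.

To get data by four, fall back on commercial tips or uncoated ones with a platinum wire. Afterwards, check the filament alignment, run a ramp test and reset the heat.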